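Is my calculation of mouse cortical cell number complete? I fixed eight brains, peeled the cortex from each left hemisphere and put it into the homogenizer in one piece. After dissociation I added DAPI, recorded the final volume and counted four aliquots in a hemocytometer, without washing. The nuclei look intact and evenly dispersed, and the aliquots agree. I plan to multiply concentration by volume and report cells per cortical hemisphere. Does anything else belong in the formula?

Your formula is complete. Multiply the mean concentration of nuclei by the suspension volume, including any dilution made for counting.

An additional recovery factor matters when fixed cortex is first sectioned and dissected into many small regions. Summed counts can then fall roughly 25-30% short, probably through repeated cutting, trimming and transferring of fragments. People using that workflow should calibrate against the unsectioned opposite hemisphere.

You put each cortex into the homogenizer in one piece, so those steps never happened. Your preparation is the very kind that serves as the reference in such a calibration. Applying the factor of about 1.4 used for sectioned tissue would inflate your answer by about 40%.

Go ahead and calculate one total per mouse, then report the mean and spread across the eight animals. Say that the values refer to the left cortex, and describe your outer boundaries and whether you included white matter. If you compare your numbers with other people's, choose counts that use the same anatomical definition.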